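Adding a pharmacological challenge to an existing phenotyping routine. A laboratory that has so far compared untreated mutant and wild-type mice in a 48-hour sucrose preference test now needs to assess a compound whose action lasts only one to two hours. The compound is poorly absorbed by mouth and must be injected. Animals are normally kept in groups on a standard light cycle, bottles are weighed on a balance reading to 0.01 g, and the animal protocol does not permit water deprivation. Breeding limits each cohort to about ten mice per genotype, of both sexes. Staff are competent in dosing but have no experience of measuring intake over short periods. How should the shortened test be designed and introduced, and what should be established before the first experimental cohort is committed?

Use a two-hour, two-bottle test starting at lights off, when undeprived mice drink most, with each mouse receiving compound and vehicle in counterbalanced order, two to three days apart.

Test individually in familiar cages with low-drip sippers and 2% sucrose. Provide overnight sucrose exposure, then about four uninjected sessions, alternating sides. Unfamiliar intraperitoneal injections can raise water intake and mimic anhedonia, so next inject vehicle before daily sessions until water returns to its uninjected range (allow two weeks), continuing between treatments. Dose about 10 minutes beforehand, balancing sex and genotype across runs.

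First, pilot six to eight spare mice of both sexes. Establish that intake is repeatable and exceeds empty-cage drip losses roughly tenfold, and that the dose does not sedate. Measure vehicle's effect on each bottle, since the water response is uncertain in females and at 2%. Use the variance to check power, since sex comparisons will be exploratory.

If intake is too low, try 4% sucrose or lickometers. Always report both intakes alongside preference.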